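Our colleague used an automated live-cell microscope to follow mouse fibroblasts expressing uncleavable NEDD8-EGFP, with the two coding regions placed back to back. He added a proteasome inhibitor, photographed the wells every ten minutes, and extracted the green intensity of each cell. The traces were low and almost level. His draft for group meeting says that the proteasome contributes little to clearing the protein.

That conclusion would mistake a lack of light for a lack of accumulation. NEDD8 attached directly ahead of EGFP leaves it nearly dark in mammalian cells, whichever instrument collects the signal. He should add an eight-residue linker, which can recover fluorescence while keeping degradation fast. Because evidence across cell lines is thin, he should then image and blot matched wells with and without ubiquitin E1 inhibition, dividing the fluorescence increase by the band increase. If that ratio falls severalfold below a trusted destabilized GFP's on the same blot, he needs another linker or a blot readout.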